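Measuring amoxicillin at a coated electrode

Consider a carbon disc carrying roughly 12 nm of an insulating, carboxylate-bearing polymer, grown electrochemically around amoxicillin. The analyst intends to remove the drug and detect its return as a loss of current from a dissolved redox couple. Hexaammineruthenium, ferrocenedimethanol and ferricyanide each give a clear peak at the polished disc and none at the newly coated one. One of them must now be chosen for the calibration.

A quick calibration with either of the first two could wrongly suggest that nothing binds. Extraction thins and opens the film, which may then barely impede them, whether its sites are filled or empty. Initial blocking therefore predicts little. Begin with ferricyanide, because an emptied anionic film tends to keep restricting it. Confirm that its peak after extraction, I₀, has returned only partway to the bare value. Measure the peak after rebinding, I, and compare (I₀ − I)/I₀ with that of a non-imprinted film. This preference has limited support, so compare all three probes when adopting a new polymer.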